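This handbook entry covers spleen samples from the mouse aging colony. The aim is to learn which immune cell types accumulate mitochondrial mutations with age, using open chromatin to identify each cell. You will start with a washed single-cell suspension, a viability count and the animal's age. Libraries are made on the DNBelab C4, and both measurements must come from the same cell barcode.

1. Keep cells whole, because isolating nuclei discards most mitochondrial DNA.
2. Fix in 1 mL of precooled absolute methanol on ice for 10 minutes. Avoid the formaldehyde used in 10x protocols, which gives severalfold lower mitochondrial yield on C4, perhaps because crosslinks hamper PCR.
3. Remove the methanol by spinning at 300 × g for 5 minutes at 4°C, and wash with cold PBS before permeabilizing.
4. Test one spleen first, since supporting evidence is sparse. Look for about half of fragments being mitochondrial and clear transcription start site enrichment.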